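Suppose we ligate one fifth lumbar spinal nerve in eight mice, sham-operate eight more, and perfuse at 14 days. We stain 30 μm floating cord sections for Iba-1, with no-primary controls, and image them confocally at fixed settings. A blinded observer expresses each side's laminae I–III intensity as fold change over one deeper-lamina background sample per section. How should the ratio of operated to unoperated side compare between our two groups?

We expect ligation to make microglia multiply, enlarge and express more Iba-1 where the injured afferents terminate, in the dorsal horn on the operated side. This response is still clear at 14 days. Sham surgery leaves the nerve intact and should provoke little response.

We might wonder whether injury also brightens the deeper laminae, distorting our normalisation. That could alter the side-to-side ratio if we divided each side by its own background. Here, however, we use one background value per section, so it cancels: (operated/background) divided by (unoperated/background) is simply operated/unoperated. A brighter background would lower both fold changes by the same factor and leave their ratio untouched.

We can therefore average the section ratios for each mouse and compare the eight values from each group. **The ratio should be clearly higher after ligation, at a rough estimate 1.5 to 3 in sections from the injured segment, while in sham-operated mice it should stay close to 1.**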